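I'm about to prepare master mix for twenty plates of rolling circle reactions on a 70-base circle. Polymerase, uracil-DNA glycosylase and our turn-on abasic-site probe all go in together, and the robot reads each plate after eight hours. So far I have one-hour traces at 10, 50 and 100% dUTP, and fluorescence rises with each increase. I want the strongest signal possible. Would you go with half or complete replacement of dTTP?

Compare mixes at eight hours, including some near 1% dUTP, before committing those plates. Your traces stopped too soon: heavy substitution stays ahead for approximately 100 minutes, but less than about 2% gives more light eventually. Both your candidates could be at least 25-fold too high.

Set up one plate with 0, 0.5, 1, 2, 10 and 100% at equal total dUTP plus dTTP. Follow it to hour eight, deduct the dUTP-free reading, and take the brightest. Evidence across circles and probes is thin, so confirm that mix against its neighbors.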